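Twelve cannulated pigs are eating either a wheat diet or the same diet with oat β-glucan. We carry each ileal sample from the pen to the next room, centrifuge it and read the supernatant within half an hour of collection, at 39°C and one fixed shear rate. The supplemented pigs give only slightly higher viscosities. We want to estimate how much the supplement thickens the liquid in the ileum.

Write each reading as V = B + fG, where B is background viscosity, G is the thickening that β-glucan produced in the gut, and f is the fraction of that thickening that survives handling. If the diets share a background, treatment minus control estimates fG.

When digesta has been frozen and gently thawed, f can approach zero, probably because the polymer aggregates and stays out of solution. Such samples, controls included, need readings both before and after 10 minutes at 80°C.

Your samples reached the instrument within half an hour of leaving the pig. With no freezing involved, f can be taken as close to one, and the ordinary comparison follows:

Diet effect = mean supplemented viscosity − mean control viscosity.

Average any repeat readings for each pig, calculate this difference with its confidence interval, and state the temperature and shear rate. Leave the samples unheated, since heating would move them away from their condition in the animal. The small difference stands as your estimate for the liquid phase.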